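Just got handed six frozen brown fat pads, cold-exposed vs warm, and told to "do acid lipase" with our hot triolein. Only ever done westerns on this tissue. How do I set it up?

Measure oleate released from labelled triolein at pH 4 to 4.5, with and without Lalistat 2. Brown fat is rich in neutral lipases, so the inhibitor-sensitive activity at acid pH is your best estimate of lysosomal acid lipase. Have an authorised colleague cover isotope training and waste, and pilot on spare tissue, with liver as a positive control.

Weigh each pad, then homogenise 20 to 30 mg on ice in ten volumes of 250 mM sucrose, 1 mM EDTA and 0.1% Triton X-100. Triton can lower activity, so match it across reactions. Avoid RIPA, PMSF and AEBSF, which can inhibit lipases. Spin at 1,000 g for 10 minutes at 4 °C, collect the liquid beneath the fat cake and repeat. Carried-over fat dilutes your label, and warm pads contain more, which could create a false cold effect. Measure protein by BCA.

For the substrate, dry labelled and unlabelled triolein with phosphatidylcholine and phosphatidylinositol (3:1 molar, 45 µM total per 0.3 mM triolein) under nitrogen. Lysosomal acid lipase needs negatively charged phospholipids for full activity, so phosphatidylcholine alone can undercount it. Sonicate into 100 mM sodium acetate, pH 4.5, until evenly milky, then add 5% fatty-acid-free albumin. Make it fresh. A reasonable starting reaction is 200 µl containing 0.3 mM triolein, about 0.5 µCi of tritium and 20 µg protein. Check that the label is on the fatty acids, since this extraction won't measure labelled glycerol specifically.

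Preincubate lysate with 1 µM Lalistat 2 or DMSO for 15 minutes, add substrate and shake for an hour at 37 °C. Stop with 3.25 ml methanol/chloroform/heptane (10:9:7) and 1.05 ml of 0.1 M potassium carbonate/borate, pH 10.5. Vortex, spin at 800 g for 15 minutes and count 1 ml of the upper phase. Include blanks without lysate, and count some substrate directly to get dpm per nmol.

In the pilot, try 10, 20 and 40 µg for 30 and 60 minutes, choosing linear conditions below 10% hydrolysis. How much phosphatidylinositol helps in brown fat is uncertain, so compare Lalistat-sensitive rates with and without it. Then run all six together in triplicate. Correct for the volume counted, extraction recovery and three fatty acids per triolein. Report nmol per hour both per mg protein and per pad, because cold changes the tissue's protein content.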